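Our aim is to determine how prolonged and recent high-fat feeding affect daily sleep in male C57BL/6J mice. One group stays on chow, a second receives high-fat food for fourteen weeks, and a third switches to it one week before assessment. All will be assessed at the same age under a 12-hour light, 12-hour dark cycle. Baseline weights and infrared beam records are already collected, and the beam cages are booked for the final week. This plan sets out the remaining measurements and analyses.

1. Measure sleep by EEG/EMG in every group, and compare minutes per mouse over the whole day and each phase. Obesity adds roughly one to two hours daily, notably in darkness, but scoring 40 seconds without a beam break as sleep can erase that difference. Cutoffs of 20, 30 and 50 seconds also fail, so agreement among them will not count as support. Recently switched mice may also sleep as much as obese mice while staying far more active.

2. Report beam counts as locomotor activity. Summarize each mouse by light phase and in two-hour bins, which can reveal differences early in the night. Wherever only beam records are available, state that they cannot determine whether sleep differs.

3. Verify that recording preserves weight gain. Weigh mice before and during recording, and compare their trajectories with those expected on their diets. Tethers combined with sparsely bedded cages lacking nests can prevent normal high-fat gain, possibly through stress. Supply bedding and nesting material, and consider telemetry with video tracking for movement.

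4. Validate any sleep proxy, including video, against simultaneous EEG in each group and phase, using these quantities:

Bias per mouse = proxy sleep − EEG sleep.

Comparison error = mean obese bias − mean lean bias.

Repeat the calculation for the recently switched group. Accept the proxy only if the error is small relative to the expected effect, and test any tuned cutoff on different animals.

5. Regress each outcome on both current weight and percentage weight change, calculated as 100 × (current weight − weight a week earlier) / weight a week earlier. Wake time can follow both predictors while activity follows weight alone.

6. Apply no borrowed correction to beam scores. The supporting evidence is confined to male C57BL/6J mice, lacks paired per-animal errors, and leaves longer cutoffs and other sensors untested. Step 4 provides the check for our equipment.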